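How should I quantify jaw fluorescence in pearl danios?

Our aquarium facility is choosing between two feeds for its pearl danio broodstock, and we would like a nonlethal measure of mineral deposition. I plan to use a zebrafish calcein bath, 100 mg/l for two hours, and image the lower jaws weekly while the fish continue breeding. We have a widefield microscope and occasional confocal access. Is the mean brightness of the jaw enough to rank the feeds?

Look at the chin skin before you draw any outlines. In zebrafish older than about four weeks, each side of the lower jaw has a disc and a row of breeding tubercles. These spikes have dead, keratinized caps that take up calcein in exactly that bath. A patch can go dark within a day when the caps are shed, often after spawning, and stain again 7–14 days later. A feed that changes spawning could thus appear to change mineralization, even after baseline subtraction.

That timing rests on limited zebrafish observations, so check both cap staining and turnover in a few of your own fish. Wherever you find tubercles, proceed as follows.

1. Anesthetize the fish and lay it belly up. Map tubercles at every visit using reflected light and fluorescence, with a side view to reveal the cones. Include females.
2. On the confocal, scan from the surface into the dentary with fixed settings, a pinhole near one Airy unit, and a reflection channel to show the skin.
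3. Find the hollow surface cones in orthogonal slices and mask the epidermis before projecting. Set the boundary afresh for each stack, since skin thickness varies and brightness does not identify bone.
4. Choose a bone region by landmarks, preferably with no cones above it to block light.
5. For widefield series, discard every location that ever bears a tubercle, even an unstained one, along with its halo. Keep background regions outside that area too.
6. Compute F = (mean bone − mean background) / mean fluorescent reference, and subtract the prestaining value from the poststaining value.

Log spawning and measure the tubercles separately. Suspect contamination if your bone values follow theirs, fall suddenly on one side, or rebound over a week or two. Compare masked and unmasked pilot values, locate the dye in endpoint cryosections, and validate against micro-CT or histology before choosing a feed.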